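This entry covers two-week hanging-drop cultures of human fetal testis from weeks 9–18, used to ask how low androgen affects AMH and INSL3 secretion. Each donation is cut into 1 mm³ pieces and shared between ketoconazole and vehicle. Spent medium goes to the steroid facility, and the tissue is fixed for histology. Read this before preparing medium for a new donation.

Leave hCG out of the base medium, and give it only to a separate stimulation arm.

1. Make supplemented MEMα with 10% fetal bovine serum and no hCG or LH. Although hCG seems physiological, it can conceal ketoconazole's inhibition and leave treated tissue with ample androgen.
2. Assign each donor's pieces to vehicle, 1 µM ketoconazole or 1 IU/mL hCG, all at 0.1% DMSO. The third arm tests Leydig cell responsiveness without disturbing the main comparison.
3. Renew each 40 µL drop every 48 hours and pool by piece for 14 days. This provides enough sample to detect inhibition, even from unstimulated second-trimester tissue.
4. Express testosterone suppression as 100 × (1 − treated/donor's vehicle mean). Use paired tests within age groups, because donors differ and older tissue is less strongly suppressed.
5. Verify suppression at each age before interpreting AMH or INSL3, because findings elsewhere are mixed.
6. If a project requires hCG, first test vehicle and ketoconazole in its presence and absence. Evidence on interference is sparse, so your own check must decide.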